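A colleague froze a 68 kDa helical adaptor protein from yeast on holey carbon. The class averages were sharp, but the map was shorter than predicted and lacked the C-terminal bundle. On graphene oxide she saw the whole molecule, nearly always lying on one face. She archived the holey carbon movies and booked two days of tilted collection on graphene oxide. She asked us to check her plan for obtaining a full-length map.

She should reopen the archive before tilting. Her short map describes the majority of particles, possibly damaged at the air–water interface. Their sharp classes can conceal whole molecules in the orientations she lacks.

Using the graphene oxide averages to recognize the bundle, she should reload every holey carbon particle, including rejects, and remove the large classes of partial molecules. The crucial step is to repeat 2D classification on the remainder with more classes, varying the number until no new complete views appear. Even tiny classes are worth keeping if they show secondary structure and the bundle. Selection by 3D classification may be less accurate.

If these orientations complement those on graphene oxide, she can merge the intact sets, remove duplicates and refine, checking directional resolution and that the bundle stays clear. This approach rests on one protein, so she should measure her own intact yield and use it to size any further untilted collection.

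If the views never appear, a short trial at 30–35° is sensible. Tilting costs signal and results vary, but it can help proteins this small.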